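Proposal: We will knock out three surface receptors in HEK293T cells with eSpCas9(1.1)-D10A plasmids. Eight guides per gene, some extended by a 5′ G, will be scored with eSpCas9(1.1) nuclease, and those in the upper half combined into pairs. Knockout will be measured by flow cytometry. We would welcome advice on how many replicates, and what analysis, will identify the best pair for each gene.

Review: Your statistics can compare only what survives the first filter, and that filter requires something the application doesn't. Filters of this sort remove good candidates, however precisely they are measured. Screens against the parasite Theileria meet the problem when they require host cells to stop growing, and so miss compounds that reduce the parasite while sparing its host.

You require each guide to support a double-strand break, although it will only have to nick. Poor RuvC cutting may be irrelevant with D10A, or a strong partner may offset a weak one. The mechanism is unsettled, but you could confidently name a winner while a better pair sits untested.

Please remove the cutoff. A guide that performs badly with eSpCas9(1.1) can pair well with its nickase, and an extra G is no ground for exclusion either, though mismatched ones need testing. Screen all opposite-strand, PAM-out pairs within roughly 100 bp using the nickase, in three independent replicates. Analyse day 10 knockout minus background, divided by day 3 transfected fraction. Treat differences within replicate variation as ties, repeat and sequence the leaders, and break remaining ties by predicted off-targets.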